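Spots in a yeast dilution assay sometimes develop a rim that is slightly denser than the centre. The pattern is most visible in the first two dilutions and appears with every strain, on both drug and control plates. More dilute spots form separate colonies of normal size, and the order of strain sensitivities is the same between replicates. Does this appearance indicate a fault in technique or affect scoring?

No, this is normal and shouldn't affect your scoring. As a drop dries, liquid flows outwards and carries cells to its edge, the familiar coffee ring effect. Cells at the edge of a crowded spot also have better access to nutrients, which explains why the rim is clearest in the first two dilutions. Since it appears with every strain on both kinds of plate, and your ranking is reproducible, there is nothing to repeat.

Score the plates as usual:

1. Compare the last dilution at which each strain grows, along with colony size. The dilute spots are the most informative because confluent growth hides differences.

2. Judge each strain against its own growth on the control plate and against wild type on the same drug plate, so that uneven loading or slow growth isn't mistaken for sensitivity.

3. If you quantify images, measure the whole spot, including the rim, with a circle of fixed size at the same incubation time.

For more even spots in a figure, let the plates dry for a day or two at room temperature, spot 3 to 5 µl, and allow the drops to soak in before moving them. A faint rim may remain, and it is perfectly acceptable for publication.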